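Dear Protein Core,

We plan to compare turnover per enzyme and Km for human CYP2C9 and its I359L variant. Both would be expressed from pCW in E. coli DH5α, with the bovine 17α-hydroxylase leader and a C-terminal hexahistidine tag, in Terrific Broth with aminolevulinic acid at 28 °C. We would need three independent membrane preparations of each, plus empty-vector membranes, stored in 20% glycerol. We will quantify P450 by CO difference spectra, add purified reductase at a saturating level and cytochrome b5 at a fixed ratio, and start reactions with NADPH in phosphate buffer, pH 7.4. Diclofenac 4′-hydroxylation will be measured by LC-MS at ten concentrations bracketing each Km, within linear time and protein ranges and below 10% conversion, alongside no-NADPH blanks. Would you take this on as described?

Thank you for the detailed request. The first thing to weigh is whether the variant could look slower simply because it expresses or folds less well. Aminolevulinic acid and growth at 28 °C favour haem incorporation, and CO difference spectra count intact P450 separately from apoprotein and P420. Differences in yield should therefore largely drop out of turnover per enzyme. The leader and tag could shift absolute values, but both proteins carry them.

Electron supply could also mislead if the preparations had different effective amounts of reductase. Adding it at saturation addresses that, and the fixed cytochrome b5 ratio keeps its stimulation comparable. The empty-vector membranes and no-NADPH blanks cover background product formation.

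We also compared substrate supply with consumption. Wild-type Km for diclofenac is roughly a few micromolar, with turnover of roughly 10 to 30 per minute. At 0.5 µM substrate and 2 nM enzyme, that gives something like 5 nM product per minute, so a five-minute incubation converts about 5%. This is within your limit and readily measured by LC-MS. Substrate exceeds enzyme more than a hundredfold, and such modest turnover would barely touch dissolved oxygen or a usual NADPH supply. The variant will probably have a higher Km, but you bracket each value separately, and diclofenac should be soluble enough at pH 7.4.

Finally, a poorly expressed variant would require more membrane per incubation, which could bind substrate and inflate its apparent Km. However, diclofenac is mostly anionic at this pH and binds little to dilute membranes, and your protein linearity requirement would expose a substantial effect. Glycerol carried over from storage should likewise be negligible after dilution to nanomolar enzyme.

We would take this on as described. None of these risks appears large enough to justify a change, and we are confident that the design can give a fair comparison of turnover and Km for the two enzymes acting on diclofenac in this reconstituted system.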